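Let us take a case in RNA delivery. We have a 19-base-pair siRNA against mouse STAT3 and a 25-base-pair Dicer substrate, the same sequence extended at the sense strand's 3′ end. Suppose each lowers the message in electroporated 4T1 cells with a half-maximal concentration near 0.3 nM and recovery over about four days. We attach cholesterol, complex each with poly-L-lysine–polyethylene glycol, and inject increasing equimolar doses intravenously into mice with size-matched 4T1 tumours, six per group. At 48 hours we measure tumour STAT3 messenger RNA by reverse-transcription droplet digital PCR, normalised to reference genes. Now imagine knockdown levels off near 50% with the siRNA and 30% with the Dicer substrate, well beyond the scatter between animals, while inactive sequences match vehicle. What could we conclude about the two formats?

The obvious reading is that the siRNA format delivers active RNA to the tumour more effectively. We would have to abandon that reading if the Dicer substrate were simply a weaker or shorter-lived silencer once inside cells. However, electroporation bypasses delivery, and there the two have the same potency and duration, with our 48-hour sample falling well within their four-day window. A modest potency difference should also shift the dose needed rather than lower the plateau. Inactive sequences matching vehicle show that the knockdown is sequence-specific. The reading therefore holds: with cholesterol and this polymer, the siRNA achieves better functional delivery to 4T1 tumours, giving about 50% maximal knockdown against 30%.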